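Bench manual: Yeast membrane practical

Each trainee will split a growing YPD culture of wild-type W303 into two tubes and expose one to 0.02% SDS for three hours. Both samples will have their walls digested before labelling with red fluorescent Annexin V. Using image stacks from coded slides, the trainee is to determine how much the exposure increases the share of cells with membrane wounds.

A tally of all red patches mistakes background for injury, since bud scars label in digested yeast even without treatment.

1. Digest for 90 minutes at room temperature with 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol, then wash in sorbitol buffer. The sorbitol keeps the cells from bursting.

2. Apply Annexin V for 20 minutes in its calcium-containing binding buffer, followed by Calcofluor white. The second stain reveals scars as rings of chitin.

3. Strike out red patches that lie on rings. This step matters most, because it removes the scar background.

4. Retain all remaining patches, even where the chitin forms a spot. SDS-induced patches coincide with these spots, so removing them would remove your result.

5. Decode the slides and inspect the control, whose patches should be largely on rings. Extensive labelling points to possible digestion injury or cell death. If there is none, check that the SDS slide stained.

6. Once the control passes, record the percentage of cells with a retained patch in each tube, and report the difference.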